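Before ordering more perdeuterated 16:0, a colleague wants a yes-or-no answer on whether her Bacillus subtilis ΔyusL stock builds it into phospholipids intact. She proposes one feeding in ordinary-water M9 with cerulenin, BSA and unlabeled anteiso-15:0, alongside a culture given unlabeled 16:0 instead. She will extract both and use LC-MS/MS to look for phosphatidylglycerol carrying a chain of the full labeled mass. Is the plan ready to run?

It is, and one feeding is enough.

A longer schedule is needed when an experiment assumes that the supplied chains make up the whole membrane. In heavy-water minimal medium, cerulenin-treated ΔyusL cells reportedly require five to eight 1:20 passages to become both free of native chains and adapted to feeding. Someone preparing those cells should distrust the two passages implied by dilution, and follow GC/MS profiles and regrowth times until both are satisfactory.

Her answer comes from the mass of one chain. Cells growing in ordinary water on unlabeled glucose cannot make perdeuterated 16:0, so finding it within a phospholipid shows that it came from the feed in one piece. Native 16:0 is about 31 mass units lighter and cannot be confused with it, even if it remains far more abundant.

She can therefore follow the usual steps.

1. Grow a starter at 37°C in M9 with 2% glucose and 5 mM L-tryptophan, and split it while it is growing actively.

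2. Give both halves fresh cerulenin at the dose established for her batch, along with fatty-acid-free BSA at 10 g/L and anteiso-15:0 at 8 mg/L. Add 8 mg/L of 16:0, labeled in one half and unlabeled in the other.

3. Allow a single period of growth, then pellet and wash the cells and extract their lipids.

4. Separate the extracts by LC, so that free fatty acid clinging to the cells is resolved from phospholipid.

5. Look for phosphatidylglycerol with the expected mass increase, and fragment it to confirm that it releases the fully labeled chain. The same signal should be absent from the unlabeled culture.

A signal that passes those checks establishes intact incorporation, which is all her purchase depends on. The plan is approved with the single feeding she proposed.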